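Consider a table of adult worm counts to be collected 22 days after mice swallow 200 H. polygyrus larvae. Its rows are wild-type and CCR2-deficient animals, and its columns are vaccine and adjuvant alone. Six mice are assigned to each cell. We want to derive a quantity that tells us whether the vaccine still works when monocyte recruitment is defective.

Estimate D = vaccinated knockout mean − vaccinated wild-type mean, with a confidence interval, and report survival beside it.

To see why, follow how a count arises. Larvae enter the gut wall, emerge around days 7–9, and are counted later only if the host lives. Each cell therefore supplies about n × S counts, where n is its starting size and S its survival probability.

Protection is P = 1 − V/C, where V and C are the vaccinated and control means. Comparing P between genotypes requires both values of C. However, unvaccinated knockouts can die with intestinal bleeding during emergence. As their S falls, C describes selected survivors, and at S = 0 it is undefined rather than zero.

Vaccinated knockouts survive and clear worms, so D remains measurable. If wild-type controls stay infected and both vaccinated means approach zero, clearance does not need CCR2.

Because S is poorly known, run a small pilot with humane endpoints. If deaths occur, sample matched groups on days 5–6, before emergence, accepting that this captures establishment rather than expulsion.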